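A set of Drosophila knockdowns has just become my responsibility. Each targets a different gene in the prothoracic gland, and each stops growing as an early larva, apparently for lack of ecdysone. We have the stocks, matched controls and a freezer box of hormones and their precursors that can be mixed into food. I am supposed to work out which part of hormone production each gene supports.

Most people would add cholesterol, count second instars and call anything above vehicle a rescue. But knockdown leaves working enzyme, and loading a generally feeble pathway with cholesterol or 7-dehydrocholesterol can get most larvae that far. I'd end up blaming supply too often.

What I need is how far each compound takes them relative to ecdysone. I'll run vehicle, both sterols, any late intermediates and both hormones, including controls and an npc1a knockdown. On day 5 at 25°C, I'll note instar and size, leaving cholesterol groups to finish. My summary is the precursor's gain in L3 fraction over vehicle, divided by ecdysone's gain, provided ecdysone works well.

Then I'll look at the shape, allowing for replicate noise. Normal development on cholesterol suggests uptake or trafficking. A leap to full rescue marks the last limiting step. A slow rise suggests many weakened steps, and I need late intermediates to distinguish that from a late block. The evidence behind these readings is thin, so I'll check enzyme expression in isolated ring glands.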